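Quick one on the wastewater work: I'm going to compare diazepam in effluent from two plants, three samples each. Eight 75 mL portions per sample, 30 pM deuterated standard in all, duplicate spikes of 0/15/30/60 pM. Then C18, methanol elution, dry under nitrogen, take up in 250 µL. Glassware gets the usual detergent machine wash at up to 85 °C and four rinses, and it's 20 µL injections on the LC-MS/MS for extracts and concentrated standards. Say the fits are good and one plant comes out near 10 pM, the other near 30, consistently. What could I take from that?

I'll start with the amounts. Going from 75 mL to 250 µL concentrates the sample 300-fold, so 10 pM becomes 3 nM at full recovery, or about 17 pg per injection. That is reasonable for diazepam by LC-MS/MS, and the spikes suit both concentrations. The deuterated standard and the additions within each sample should handle extraction losses and differing ion suppression.

What standard addition can't remove is stray diazepam, so I wonder about shared glassware and injector carryover from the concentrated standards. A 10 pM portion contains only about 0.2 ng, and the gap between plants is about 0.4 ng. But diazepam is neutral at ordinary pH, only moderately lipophilic and not especially adherent to glass, so a hot detergent wash and four rinses should leave very little. For standards in the extracts' range, even a rough 0.1% injector carryover would amount to around 0.1 pM. Much stronger stocks could leave more, but I'd expect erratic duplicates or a dependence on run order. A uniform background would raise both results without creating a 20 pM gap.

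I also consider unlabelled diazepam in the deuterated standard. Even 1% would add only 0.3 pM, equally to both plants, so that can't change the comparison.

I'd take the result at face value: the sampled effluents contain about 10 and 30 pM diazepam, or roughly 2.8 and 8.5 ng/L, a difference of about threefold. An ordinary procedural blank would confirm that background isn't inflating the lower figure. The result applies to parent diazepam over the period sampled. To say that one plant removes it better I'd need influent concentrations, and to compare the amounts discharged I'd need flows.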